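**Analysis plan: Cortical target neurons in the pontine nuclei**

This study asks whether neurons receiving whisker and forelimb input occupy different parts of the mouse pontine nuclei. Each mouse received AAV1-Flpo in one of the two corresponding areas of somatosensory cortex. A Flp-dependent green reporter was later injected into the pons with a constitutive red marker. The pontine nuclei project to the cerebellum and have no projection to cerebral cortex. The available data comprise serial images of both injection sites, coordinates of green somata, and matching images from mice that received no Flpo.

A hasty map that pooled every green cell would overweight the best-labeled mice and could mistake uneven reporter coverage for topography. We will therefore analyze positions by animal, within territory covered in both groups.

Transport direction needs no separate analysis. It becomes a concern when the counted neurons could have collected AAV1 through their own axons at the injection site. Such cases call for comparison with anterogradely labeled terminals and a conventional retrograde tracer. Because the pontine nuclei do not innervate cortex, we will use the standard anterograde interpretation and proceed as follows.

1. We will verify each cortical injection and exclude animals in which it missed the intended area or involved both areas.
2. We will inspect the mice without Flpo at identical imaging settings. Transsynaptic labeling has given mixed results across laboratories and may not work in every pathway, so the analyst should confirm that experimental labeling clearly exceeds this background.
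3. We will register the pontine sections to a common atlas and use the red marker to define the territory reached in both groups.
4. An observer unaware of the cortical site will confirm each green soma within that territory, using the same section spacing for all mice.
5. We will calculate each mouse's mean soma position along the three anatomical axes. We will also make a density map normalized to its total count.
6. We will measure the distance between the two group means and test it by permuting group labels among mice. Figures will show every animal's position and cell count.

The report will call these cells putative recipients of whisker or forelimb cortical input. It will not interpret missing label as missing input, and any claim of a functional synapse onto an individual neuron will await optogenetic recording.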